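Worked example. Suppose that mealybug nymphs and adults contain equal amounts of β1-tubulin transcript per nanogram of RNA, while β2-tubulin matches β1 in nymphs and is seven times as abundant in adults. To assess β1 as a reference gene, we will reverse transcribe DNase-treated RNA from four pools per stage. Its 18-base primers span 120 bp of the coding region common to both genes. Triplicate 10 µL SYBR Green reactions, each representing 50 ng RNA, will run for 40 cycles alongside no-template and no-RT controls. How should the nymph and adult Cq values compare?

The Cq will reflect every cDNA that the primers can copy, so what matters is whether they distinguish β1 from β2. Here they sit in coding sequence common to both genes. Both transcripts should therefore give a 120 bp product, and SYBR Green will report their sum.

Synonymous differences between the paralogues could provide some discrimination, particularly at a primer's 3′ end. However, β2 would need to amplify at only a few percent of β1's yield for its effect to become negligible, and nothing about primers placed in shared sequence suggests that. Genomic DNA is a much smaller concern, since you have treated with DNase, included no-RT controls and chosen an abundant transcript.

If we call the β1 level one unit, nymphs contain one unit of β1 plus one of β2, making two. Adults contain one plus seven, making eight. The assay therefore sees four times as much template in adults, which corresponds to two doublings. Your negative controls can remain clean throughout, and the two products may well give a single melting peak and a single gel band.

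Expect the adult Cq to be about two cycles lower than the nymph Cq, assuming near-perfect efficiency, even though β1 itself is constant. You would wrongly reject β1 as unstable, or, if you normalised to this assay, understate adult expression of other genes about fourfold relative to nymphs. To assess β1 itself, align the paralogues and move the primers to divergent sequence, such as the 3′ untranslated region, then confirm that they fail to amplify a cloned β2 template. A specific assay should give essentially equal Cq values in the two stages.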